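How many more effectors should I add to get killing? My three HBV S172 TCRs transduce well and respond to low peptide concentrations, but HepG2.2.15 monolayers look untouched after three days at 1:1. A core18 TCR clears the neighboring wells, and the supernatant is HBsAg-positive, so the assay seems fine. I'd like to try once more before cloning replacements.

**Best answer:** Keep those clones and spend the repeat on different targets. Your core18 control shows that core18 is presented, and HBsAg shows that envelope is made. Neither shows that enough S172 reaches the surface on HLA-A2.

A receptor that ignores HepG2.2.15 can still kill HepG2-SML, which makes more envelope, or respond to HLA-A2-positive HeLa transfected with full-length S. Put all three side by side, with antigen-free HepG2 and HLA-A2 HeLa as controls. Dilute from 1:1 to 1:50, counting TCR-positive cells only. Read viability as well as IFN-γ, because killing can come with little cytokine. Your three days suit the hepatoma lines.

Once any of your clones responds specifically to a target, failure of the others there becomes meaningful. Discard anything that attacks the controls. If everything stays blank, increase expression and try another background.

The explanation may be scarce antigen plus middling avidity, though it rests on very few receptors. To see whether cell type matters too, transfect one construct into both backgrounds and compare at similar antigen and HLA levels.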